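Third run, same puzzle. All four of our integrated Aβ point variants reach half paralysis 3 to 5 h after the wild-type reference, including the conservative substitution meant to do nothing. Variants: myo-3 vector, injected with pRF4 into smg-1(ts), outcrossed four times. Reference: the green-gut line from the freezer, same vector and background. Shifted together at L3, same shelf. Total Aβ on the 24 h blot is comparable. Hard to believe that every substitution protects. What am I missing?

The marker is my best bet. All four variants carry pRF4, so they are rol-6 rollers, while your reference has a gut GFP marker. Despite their abnormal movement, rollers tend to paralyze later than gut GFP lines with the same inducible Aβ construct, so even a neutral substitution can look protective. The cause is unclear, but rolling may change muscle use or when you call a worm paralyzed. A similar delay in every variant, with comparable Aβ, points to something they share.

The quickest test is to cross a roller marker into the reference, keeping smg-1(ts) homozygous, or inject it with pRF4, then compare rolling and nonrolling siblings. If the rollers fall 3 to 5 h later, you have your answer. CL4176, a wild-type Aβ roller in smg-1(ts), is a handy additional comparison, though its Aβ dose may differ.

The lasting fix is to make wild-type Aβ lines exactly as you made the variants, with the same pRF4 injection mix, integration and four outcrosses. Use two or three independent lines with matched expression, which also lets you score properly blind. Run them alongside the variants instead of subtracting a fixed roller delay, which may vary between lines. Meanwhile, compare the other three variants with the conservative substitution, and don't claim protection yet.

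If rolling makes no difference, suspect background next, since the freezer line didn't go through your outcrosses. Outcross it to the same smg-1(ts) stock, and check that all lines really reach L3 together.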